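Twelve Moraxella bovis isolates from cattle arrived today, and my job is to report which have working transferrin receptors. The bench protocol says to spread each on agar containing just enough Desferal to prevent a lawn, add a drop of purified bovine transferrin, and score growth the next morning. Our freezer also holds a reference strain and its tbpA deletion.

A quick score could credit a receptor to isolates that have none working. Even where no lawn forms, transferrin probably sheds enough iron for other transporters to support a patch. I will first plate the reference strain and its deletion across rising Desferal concentrations and find the range where only the reference grows on transferrin. I will compare isolates comfortably above its lower edge, including the deletion in every run. Negatives get retested lower within that range, because severe chelation can also stop cells whose receptors are intact.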